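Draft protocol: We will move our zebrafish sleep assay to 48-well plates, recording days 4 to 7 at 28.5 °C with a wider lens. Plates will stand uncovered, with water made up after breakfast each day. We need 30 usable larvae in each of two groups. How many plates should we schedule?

Comments: The count depends on how the liquid is maintained. Any exposed solution concentrates as it evaporates and is diluted when made up, so your larvae would experience daily salt swings. These may underlie the weaker behaviour reported in refilled 96-well plates. If that carries over, you could have enough fish but a poor final day.

In the 96-well format, larvae tolerate sealing despite the oxygen worry, at the cost of wells lost to bubbles. Your format needs checking before you book.

1. Fill a pilot plate to the rims, dry them, and press on optical adhesive film.
2. Compare health and final-day activity with refilled siblings.
3. Exclude wells with bubbles or leaks, and calculate the fraction remaining.
4. If sealed larvae do well, divide 60 by that fraction. Should three quarters remain, load at least 80 larvae across two sealed plates, with both groups on each.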